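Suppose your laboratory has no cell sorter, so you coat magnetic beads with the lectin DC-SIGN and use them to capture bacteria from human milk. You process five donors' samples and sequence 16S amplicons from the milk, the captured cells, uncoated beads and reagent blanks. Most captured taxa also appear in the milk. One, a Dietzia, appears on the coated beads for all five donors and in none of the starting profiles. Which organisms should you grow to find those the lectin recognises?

Many of you would divide captured abundance by starting abundance and delete whatever gives a zero denominator. But a magnet concentrates rare binders just as a sorter does, so that deletion could cost you a good candidate. You might object that Dietzia lives on skin and in the environment. It does, yet the lectin responds to surface sugars wherever the cell came from.

So make two lists. Rank the taxa that you measured well in the milk by enrichment. On the other list, put those that repeatedly appear only after capture, and attach no numbers, because a pseudocount would decide the answer for you. Demote any that are about as plentiful in blanks or on uncoated beads.

Now grow organisms from both lists and stain each pure culture with the lectin. DC-SIGN needs calcium, so specific staining should drop with EGTA as well as with competing mannan. We cannot predict whether your Dietzia will pass. If it does, you have a binder, and you can use targeted qPCR to ask separately whether it was in the original milk.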